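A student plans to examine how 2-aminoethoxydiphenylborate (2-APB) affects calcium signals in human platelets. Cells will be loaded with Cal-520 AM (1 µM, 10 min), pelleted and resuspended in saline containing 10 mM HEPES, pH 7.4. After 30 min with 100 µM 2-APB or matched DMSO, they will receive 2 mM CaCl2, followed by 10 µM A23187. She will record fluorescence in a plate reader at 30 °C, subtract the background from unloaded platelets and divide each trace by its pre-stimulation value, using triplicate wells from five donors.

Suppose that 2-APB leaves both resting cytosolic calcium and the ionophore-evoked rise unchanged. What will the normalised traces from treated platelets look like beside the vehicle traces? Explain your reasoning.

The treated and vehicle traces should overlap. Each will start at 1, show any small response to CaCl2, then rise steeply after A23187. Cal-520 reports free cytosolic calcium, so equal resting levels and equal rises should give equal fold changes.

This assumes that the dye behaves alike in both groups. At 100 µM, 2-APB could shift cytosolic pH, and pH can affect an indicator's brightness and calcium affinity. However, any steady change in brightness established during the 30 min pretreatment would scale the baseline and response together, and so cancel on division. A change in affinity would not cancel completely, but Cal-520 has a BAPTA-type binding site, which is largely unprotonated at the normal cytosolic pH of roughly 7.2. A shift of one or two tenths of a unit would alter its response only slightly. Clear separation would require substantial acidification, towards the mid-6 range, or a large pH change in just one group during recording. Nothing here points to either, and the proton movements caused by A23187 itself occur in both groups.

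The straightforward prediction therefore holds. Across the five donors, the normalised 2-APB traces should have essentially the same rise, peak and plateau as the vehicle traces, within ordinary well-to-well and donor variation.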